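Dear colleague,

Sodium from plasma leaves a polarity-based column as a broad band, and some amino acids emerging behind it give stronger mass spectrometer signals once most of it is removed. It probably suppresses their ionisation.

Similarly, combining two seawater extracts can make positively charged surfactants disappear from a dye assay, probably because negatively charged ones tie them up. In each, a fellow constituent makes the target read low. That brings me to your question.

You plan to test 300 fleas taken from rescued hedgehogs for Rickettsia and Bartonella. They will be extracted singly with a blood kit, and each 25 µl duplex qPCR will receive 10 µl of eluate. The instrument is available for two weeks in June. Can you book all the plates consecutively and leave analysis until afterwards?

Your eluate may hold its own counterpart of sodium. If so, infected fleas would read negative, and you could lose the instrument before noticing.

I can only suspect this for fleas. But kit extracts of ticks removed from animals, even flat ticks, can inhibit qPCR, though laboratories disagree. Individual extracts lose one or both targets entirely, so inspecting Cq values won't warn you.

Reserve the opening days for finding 40–50 negative extracts and rerunning them, spiked with both targets, at 2, 5 and 10 µl beside a spike-only control. Count failures by target before continuing. Schedule the remaining plates for duplicates at 2 µl, going lower if that volume shows any failures.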